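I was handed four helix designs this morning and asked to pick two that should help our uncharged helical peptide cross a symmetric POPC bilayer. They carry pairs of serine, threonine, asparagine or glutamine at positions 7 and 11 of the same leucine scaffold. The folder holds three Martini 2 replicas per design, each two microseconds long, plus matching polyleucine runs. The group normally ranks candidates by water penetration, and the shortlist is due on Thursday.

A hurried water ranking would put the wrong helix first if these designs had their polar residues at different depths. Residues near the midplane deplete lipid tails without admitting water, so they can look unimpressive while helping the most. In that kind of series, I would need to rank by tail beads in a thin central slab.

Here, though, every pair occupies positions 7 and 11 of one scaffold. Only the residue type changes, so no candidate gains a hidden advantage from central placement. Water penetration is a reasonable guide to the barrier in this case, and I will use the group's normal procedure.

1. I will confirm that the bilayers and run settings match, and discard any design that fails to remain transmembrane. The runs already exceed the one-microsecond minimum.
2. After removing equilibration, I will center each frame on the membrane and count water beads within 2.5 nm of the helix laterally and 2.0 nm of the center vertically.
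3. I will average each replica separately, then use those averages to get a mean, W, and its error for each helix.
4. I will calculate W(design) − W(polyleucine). Since the pair is off center, I will also look at the two leaflets separately.
5. I will order the designs from most to least excess water and take the first two. Gaps may be only a few percent of the count, so I will report anything within error as a tie.

None of the substitutions adds an aromatic group or changes the spacing of the pair, which leaves less reason to worry about differences in direct attraction to the peptide.

Support for this kind of screen is limited, and labs have not all seen the same thing. My Thursday note will recommend the two wettest designs and ask for free-energy calculations to confirm that they help.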